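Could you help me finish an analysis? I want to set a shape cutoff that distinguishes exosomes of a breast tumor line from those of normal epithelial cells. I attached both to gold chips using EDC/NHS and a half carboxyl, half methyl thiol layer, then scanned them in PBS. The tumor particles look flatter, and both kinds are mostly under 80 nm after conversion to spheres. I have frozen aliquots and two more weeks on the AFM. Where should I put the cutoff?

Spend those weeks changing the surface first. Your chips can flatten soft vesicles strongly, so the separation may shrink or vanish elsewhere. They can also cut apparent diameters by about half, perhaps leaving you classifying fragments or a selected minority. Converting to spheres won't fix that.

1. Cleave mica and apply 0.01% poly-L-lysine, followed by 0.2% glutaraldehyde, followed by exosomes in amine-free buffer. Allow 30 minutes and a thorough PBS rinse per layer. Despite the polycation, this generally retains more vesicles with less flattening.
2. Scan in tapping mode under PBS within a day, collecting height H and tip-corrected diameter D for about 100 particles per line.
3. Plot H/D against (D²H)^(1/3). A downward trend means bigger vesicles flatten more, so compare the lines at matched sizes.
4. Size both stocks by electron microscopy, and favor the surface that reproduces those sizes. My recommendation has only a small evidence base.

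Set a cutoff only if the lines still separate, and state that it applies to vesicles immobilized on that surface.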